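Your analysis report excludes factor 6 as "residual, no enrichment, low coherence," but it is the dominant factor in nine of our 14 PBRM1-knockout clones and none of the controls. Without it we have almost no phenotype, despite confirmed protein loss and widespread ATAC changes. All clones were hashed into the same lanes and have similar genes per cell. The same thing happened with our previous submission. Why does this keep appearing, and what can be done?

Factor 6 is probably your phenotype, and it may represent increased transcriptional variability. Losing a chromatin remodeler subunit can shift different genes in each cell, and NMF can gather these into one factor whose cells share no state. A filter favoring annotated genes that vary together would reject it on every submission. Nine knockouts and no controls, with shared lanes and similar complexity, argues strongly against a technical residual.

Reinstate it and test that reading, which is uncertain for PBRM1. Its top 5% of cells should correlate poorly with one another over its top 20 genes. Median usage should track each clone's dispersion (median distance to its centroid in 30 principal components). Compare both with factors refitted at the same rank on 30 shuffles, permuting each gene across cells. Associations should survive depth matching and hold among knockouts alone.

For independent support, score it in your previous submission without refitting, or repeat these tests if the line differs, since the genes may change. Test whether its top 100 to 200 genes lie near your ATAC changes more often than expression-matched genes do and, with single-cell ATAC, whether clone usage tracks peak entropy. Counting normally silent genes detected per cell, adjusted for depth, would show whether scattered derepression explains the low coherence.

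The main alternative is a clonal artifact. Check whether the nine share a guide or parental subclone, or whether the genes cluster on a chromosome arm, suggesting a copy number change. Compare the other five for residual protein and time in culture. If doubt remains, PBRM1 re-expression or acute depletion in the parental line is the best test.

Ask for both submissions to be reanalyzed with every factor tested against genotype before any exclusion, alongside pseudobulk differential expression, with clones as replicates. Neither needs new sequencing.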